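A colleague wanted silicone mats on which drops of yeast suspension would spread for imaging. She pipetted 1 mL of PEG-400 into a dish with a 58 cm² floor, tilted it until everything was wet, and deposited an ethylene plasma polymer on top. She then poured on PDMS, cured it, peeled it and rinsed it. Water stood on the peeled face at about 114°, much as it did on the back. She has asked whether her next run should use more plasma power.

She should use far less PEG before touching the power. One millilitre over that floor is about 170 μm deep, and this transfer needs about 20–30 μm.

The plasma forms a skin that buckles, with troughs reaching roughly 20–50 μm downward. In shallow liquid, these can probably rest on the floor and carry the PDMS. Above about 50 μm, the skin stays incomplete or is lost during casting, so she peels off bare silicone. The next mat should be made as follows.

1. Activate the empty dish with Ar/O2 plasma so that PEG wets it, and weigh it.
2. Flood the floor with about 0.1 g/cm² of PEG, or roughly 6 g.
3. Tip the dish until its opening faces downward at about 35°, and drain it under vacuum for 60 minutes. This also degasses the liquid.
4. Reweigh it. Depth in micrometres is 10,000 × m/(1.123 × A), where m is the remaining PEG in grams and A is the floor area in cm². She needs 0.13–0.20 g and should adjust the draining time to get it. PEG on the walls makes the estimate too high.
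5. Deposit about 200 nm of ethylene plasma polymer, with argon treatments before and after. Thinner films wet less well, and Ar/O2 alone gives patchy skins.
6. Cast only on a matte, closed skin. If it is clear or cloudy only in places, drain the next dish longer.
7. Cure, peel and rinse. Measure water angles at several spots, aiming for 0–20°, and look for PEG infrared bands near 2860 and 3100–3650 cm⁻¹.

Strong wetting should last at least a week but fades over months. The depth limit rests on narrow evidence, and floor contact is inferred, so she should confirm the window by trying a few weighed depths in her own reactor.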